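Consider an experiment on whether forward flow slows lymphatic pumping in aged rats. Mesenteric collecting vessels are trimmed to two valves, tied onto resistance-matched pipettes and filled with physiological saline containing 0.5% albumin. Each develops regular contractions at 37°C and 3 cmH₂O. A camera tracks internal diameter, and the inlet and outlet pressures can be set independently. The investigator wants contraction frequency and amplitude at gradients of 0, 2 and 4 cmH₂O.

Most people would simply impose the gradients with the saline already in the vessel, and here that is correct.

Plain albumin saline becomes a problem in segments with three or four valves. These rarely respond at such gradients even when healthy, probably because their greater resistance leaves too little shear to release much nitric oxide. They generally need 1 mM luminal L-arginine, with any L-NAME blockade done in separate, unsupplemented vessels. The present segments have two valves, and most such segments respond unaided, so no supplement is called for.

Equilibrate for 45–60 minutes, and superfuse with albumin-free saline while recording. Apply inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O for two minutes each. Return to 3/3, allow up to ten minutes for recovery, and accept vessels that regain at least 75% of baseline amplitude. Express both measurements relative to each vessel's baseline.

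Frequency typically falls by roughly half in this preparation. That guide rests on limited evidence and may not hold with age, so include young adults on the same rig.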